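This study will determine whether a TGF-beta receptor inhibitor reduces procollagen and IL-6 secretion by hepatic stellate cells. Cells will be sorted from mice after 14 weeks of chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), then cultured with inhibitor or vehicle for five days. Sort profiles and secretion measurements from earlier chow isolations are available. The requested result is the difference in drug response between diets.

Every isolation buffer from digestion onward will contain penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL), and antibiotics will continue in culture. CDAHFD tissue can bring its own bacteria, probably gut-derived, however aseptic the handling. Because bacteria can stimulate IL-6 release and kill cells, contamination could masquerade as a diet-specific drug response. Both groups will receive the regimen, whose effects on prolonged culture remain untested.

A single CDAHFD pilot, a chow control and a buffer-only well will precede dosing. Since treatment does not guarantee sterility, all wells will be inspected daily, and contaminated preparations will be excluded and reported by diet.

Cell composition will be addressed next. Fibrotic CDAHFD livers yield delicate, droplet-laden cells that autofluoresce green, so a conventional blue gate could pool unlike populations. These will be gated against chow, analyzed separately and called presumptive stellate cells pending desmin, CD45 and F4/80 staining without green labels.

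Seeding will use manual viable counts, as sorter events overstate yield. Inhibitor-to-vehicle ratios will then be compared between diets, with each mouse as one replicate.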